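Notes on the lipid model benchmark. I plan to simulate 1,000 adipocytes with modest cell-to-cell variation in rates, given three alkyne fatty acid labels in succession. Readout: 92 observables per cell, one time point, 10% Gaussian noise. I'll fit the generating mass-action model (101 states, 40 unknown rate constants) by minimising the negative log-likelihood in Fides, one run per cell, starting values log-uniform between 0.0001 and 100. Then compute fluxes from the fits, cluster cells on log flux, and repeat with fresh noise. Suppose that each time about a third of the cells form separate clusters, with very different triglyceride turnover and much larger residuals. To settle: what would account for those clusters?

The simulated cells come from one population with modest variation, so there are no true subtypes to recover. Separate clusters must arise during inference, and the residuals help to show where.

One candidate is poor identifiability. A single time point may constrain some of the 40 rates weakly, allowing noise to push triglyceride fluxes far from the truth. That would give different fluxes with similarly good fits, however, so it cannot explain much larger residuals. Because the fitted model generated the data, every cell has a solution that fits at about the 10% noise level.

The other candidate is failed optimisation. Fides is a local optimiser, and each cell gets one start in a 40-dimensional space spanning six orders of magnitude per rate. Many starts will leave reactions nearly frozen or effectively instantaneous, where gradients are small. Runs can stall there or settle in local minima, and cells reaching the same wrong solution will share distorted fluxes and poor fits. Failure in a third of runs is entirely plausible. Fresh noise barely changes that probability, so the recurring fraction offers no evidence of real structure.

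The clusters are therefore best explained by local minima or unconverged fits. To confirm this, compare each fitted negative log-likelihood with its value at that cell's true parameters: a substantially worse value proves that the optimum was missed. Then refit with dozens of starts per cell, or start from a pooled fit, and retain the best result. The high-residual clusters should merge into the main population.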